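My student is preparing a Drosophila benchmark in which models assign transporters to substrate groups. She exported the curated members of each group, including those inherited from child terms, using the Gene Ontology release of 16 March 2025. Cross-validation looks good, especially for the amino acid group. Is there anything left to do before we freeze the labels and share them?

Audit the child terms first. That release wrongly nests glutamate-gated ion channels (GO:0004970) within amino acid transporters (GO:0015171), so accurately curated fly receptors inherit a false label. Models can learn that family and still score well.

Have her compare each populated term's definition with its group, asking whether the substrate itself is carried across. She should cut GO:0004970 and any other misfit, together with their descendants, then regenerate the groups from direct annotations, since the export already includes inherited labels. Proteins with other sound evidence of transport should stay.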